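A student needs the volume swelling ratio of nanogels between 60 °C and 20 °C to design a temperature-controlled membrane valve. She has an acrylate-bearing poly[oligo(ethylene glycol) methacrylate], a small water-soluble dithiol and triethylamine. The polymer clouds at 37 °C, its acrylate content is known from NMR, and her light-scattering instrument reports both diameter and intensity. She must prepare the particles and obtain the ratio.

Most people would first heat everything in water.

1. Why might that give no ratio? Collapsing chains probably exclude the reagents, leaving small aggregates that dissolve at 20 °C.

2. What should she do instead? She should combine polymer (0.5 mg/mL), dithiol (one thiol per acrylate) and catalytic amine in tetrahydrofuran, promptly drip this into three volumes of stirred 70 °C water, and hold for two hours, vented in a hood.

3. When is (cold diameter/hot diameter)³ meaningful? It applies once persistent cold scattering and reversible swelling confirm that this little-tested recipe worked.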